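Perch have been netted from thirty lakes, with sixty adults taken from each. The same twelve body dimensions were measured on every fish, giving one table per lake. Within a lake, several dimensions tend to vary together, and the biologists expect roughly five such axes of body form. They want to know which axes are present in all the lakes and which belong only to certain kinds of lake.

A fish's measurements arise from a few underlying traits, each acting on the dimensions through a column of loadings, plus noise. Some columns apply everywhere, while others apply within a cluster of lakes. After standardizing within lakes, lake i in cluster k therefore follows

Xᵢ = Fᵢ[C, Bₖ]ᵀ + Eᵢ,

where C contains Q−s common columns, Bₖ contains s specific ones, and FᵢᵀFᵢ = nᵢI for nᵢ fish.

A PCA of one lake absorbs part of the noise Eᵢ and recovers the columns only up to rotation. Two estimates of the very same C thus often have congruence under .95, however well rotated, and .89 says little against sharing. Yet if C really is common, forcing it to be identical should sacrifice almost no fit. That sacrifice is the quantity to measure.

To obtain it, minimize Σ‖Xᵢ − Fᵢ[C, Bₖ]ᵀ‖². Take Q = 5 from the biology and try a second choice too, since scree plots often suggest too few. Seed C from the pooled fish and Bₖ from cluster residuals.

With loadings fixed, the singular value decomposition Xᵢ[C, Bₖ] = UDVᵀ gives the best scores, Fᵢ = √nᵢ·UVᵀ. With scores fixed, their orthogonality splits the problem into two regressions: all fish on the common scores for C, and each cluster's fish on its specific scores for Bₖ. Alternate to convergence.

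Because membership is unknown, move each lake to the cluster fitting it best and refit until none moves. Retain the best of 25 random partitions and one from the all-specific model. A scree test on all-specific models sets the number of clusters.

Now compute the explained fraction of variance, R(s), for s = 0,…,Q. Freeing a specific column gains much, whereas freeing a common one gains only noise, so maximize [R(s)−R(s−1)]/[R(s+1)−R(s)]. The endpoints have no ratio and must be judged from the curve.

Finally, rotate the two blocks separately, compare starts and neighboring models, and read C as the shared axes. The derivation assumes that common and specific scores are uncorrelated. When Q and the clusters must also be estimated, expect the entire model to be right only about half the time.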